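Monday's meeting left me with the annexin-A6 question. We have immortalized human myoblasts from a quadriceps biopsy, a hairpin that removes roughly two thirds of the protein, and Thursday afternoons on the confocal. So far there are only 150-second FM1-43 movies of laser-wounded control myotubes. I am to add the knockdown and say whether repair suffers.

Each curve reflects dye entering a cell with its own leftover supply of annexin, which is probably why half could end up uninterpretable. So I will map the myotubes on gridded dishes, look again an hour after wounding, and compare the fraction gone in knockdown and scrambled cultures, keeping every wounded cell in the denominator. The hairpin goes in eight hours after differentiation starts, since earlier depletion may prevent fusion. Experience elsewhere is mixed, so I will check that unwounded cells stay and that those remaining are alive.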